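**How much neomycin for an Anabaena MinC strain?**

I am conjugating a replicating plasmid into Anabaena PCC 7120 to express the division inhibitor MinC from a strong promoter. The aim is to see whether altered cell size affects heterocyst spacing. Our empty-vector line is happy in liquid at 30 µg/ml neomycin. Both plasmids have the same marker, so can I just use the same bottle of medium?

**Best answer**

I would start at about 2 µg/ml, a fifteenth of your usual dose. When a plasmid makes a protein that is harmful in excess, the strain may last only at around a tenth of what the empty vector tolerates. Sharing a marker does not protect you, since the suspected cause is selection for more plasmid copies and hence too much protein.

Include low-dose plates for your exconjugants, then try liquid cultures at 30, 15, 7.5, 3.8, 1.9 and 0.9 µg/ml, with plasmid-free filaments alongside. Passage them all several times, because a first flask can turn green at roughly four times the dose it can sustain. Spin down a sample at each transfer and reject doses that leave blue or pink liquid, which signals lysis.

Keep a dose that preserves both growth and the plasmid. If plasmid-free filaments survive there too, stick to early passages and check the plasmid often. Blot for MinC and score spacing against the control at that dose.

This guidance comes from limited observations in Fremyella, so let your own series set the threshold.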